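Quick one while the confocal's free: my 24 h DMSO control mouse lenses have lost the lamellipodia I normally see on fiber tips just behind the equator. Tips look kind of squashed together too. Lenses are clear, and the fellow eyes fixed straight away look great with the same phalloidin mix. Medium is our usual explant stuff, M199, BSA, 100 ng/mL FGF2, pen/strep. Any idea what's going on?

My best bet is the FGF2. At 100 ng/mL it's a dose for driving fiber differentiation in epithelial explants, and intact mouse lenses need only about 1 ng/mL for a day in culture. FGF suppresses those lamellipodia, and even 5 to 25 ng/mL packs the tips more tightly, so I'd expect your dose to do the same. Use M199, 0.1% BSA and pen/strep with 1 ng/mL FGF2 (10 µL of 1 µg/mL stock per 10 mL). Don't leave it out, or the youngest tips lose their hexagonal packing and gain extra protrusions and stress fibers. Your fresh fellow eyes make a staining problem unlikely.

Next I'd suspect mild swelling, which could press the tips together before any haze appears. Check that the complete medium is around 290 to 310 mOsm/kg, equilibrate it in the incubator, and allow about 2 mL per lens. DMSO comes third and is unlikely at 0.2% or below, so bring it down if you're above that.

To separate these, culture fellow lenses at 1 and 100 ng/mL FGF2, keeping DMSO in both, for three or four mice. Add a couple of lenses at 1 ng/mL without DMSO, and photograph them all at the start and end to check diameter. Recovery at 1 ng/mL gives you your answer, while recovery only without DMSO implicates the solvent too. Even 1 ng/mL may reduce lamellipodia, so if recovery is partial, compare 0, 0.5, 1 and 5 ng/mL of your batch against fresh lenses. If all groups look bad, fix at 2, 6 and 24 h. Very early loss suggests handling or a medium shock, whereas gradual loss suggests culture itself, perhaps from losing the vitreous. In that case, shorten the treatment to the window where tips look normal.

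While you have the confocal, take fine z-steps from the capsule inward at matched distances behind the equator, making sure the coverslip isn't pressing on the lens. Lamellipodia are thin and easy to miss in an oblique plane. Check the nuclei too if you counterstained, since a shifted or crowded bow would fit an FGF effect. I'd hold off interpreting the treated lenses from this run, as the controls have already lost the structure you're scoring.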